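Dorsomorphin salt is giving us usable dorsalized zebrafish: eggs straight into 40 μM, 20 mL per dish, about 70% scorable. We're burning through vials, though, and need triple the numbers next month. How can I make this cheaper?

Cut the volume first, since 20 mL is far more than the embryos need. Try 30 embryos in 3 mL per well of a six-well plate, keeping your current dose and timing. The 20 mL that now fills one dish would then treat about 200 embryos, which covers your tripling if you currently use 65 or fewer per dish. Transfer the eggs with as little liquid as possible, because carry-over matters more in small volumes, and remove infertile ones early.

Next, try removing the chorions to lower the dose. With this salt, 10 μM from late blastula moderately dorsalizes bare embryos but can do much less to intact eggs, probably because chorions limit uptake. That could be another fourfold saving, though it may not match your current severity. To check, split one clutch into intact and dechorionated groups at 0, 5, 10, 20 and 40 μM, all started at the same stage, with one of your usual dishes as the benchmark. Judge by scorable embryos per egg you started with, so that handling losses count.

To dechorionate in bulk, use 0.5 mg/mL pronase at about 3 hpf until the first chorions split, then wash gently several times. Bare embryos need agarose-coated or glass dishes and a fire-polished pipette, and must stay submerged. Glass is better here, as agarose takes up drug from a small volume. If the losses or labour outweigh the saving, keep the chorions on and start treatment during the first few cleavages.

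If you only need dorsalized embryos, also price up DMH1, a more selective BMP receptor inhibitor that generally works at lower concentrations. Try 0.2 to 5 μM with a matched DMSO control. I'd stay with dorsomorphin if next month's results must be pooled with your existing data.

Once you've settled the conditions, buy the month's supply as one larger pack of powder, which is usually much cheaper per milligram and avoids lot changes. Freeze it as single-use stock aliquots protected from light.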